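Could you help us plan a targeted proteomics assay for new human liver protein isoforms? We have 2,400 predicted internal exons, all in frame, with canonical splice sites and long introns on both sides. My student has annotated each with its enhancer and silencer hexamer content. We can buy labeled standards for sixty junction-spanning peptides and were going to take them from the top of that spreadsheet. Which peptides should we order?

Your peptides are only useful if the exons are spliced, so rerank before ordering. Internal motif content promotes pseudo-exons in favorable regions and buries real exons that are distinctive only against their neighboring introns.

1. Retrieve sense-strand sequence, dropping 3 nucleotides from both ends of each candidate. Collect 100 nucleotides from each intron, beyond gaps of 20 upstream and 6 downstream. Flag candidates shorter than 46.
2. Scan the pieces individually. For each list, find the proportion of positions inside at least one match, calling it De for the candidate and Di for the combined flanks.
3. Compute (De − Di) / max(De, Di), assigning zero if both vanish. Enhancer excess and silencer deficit support splicing. Expect this step to help most with silencers.
4. Fit a logistic regression on both contrasts and splice-site strength, using known exons and pseudo-exons. This combination is unproven, so compare it with your student's scoring on held-out examples.
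5. Confirm the leading candidates by RT-PCR in liver RNA, then order unique tryptic peptides spanning the confirmed junctions.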